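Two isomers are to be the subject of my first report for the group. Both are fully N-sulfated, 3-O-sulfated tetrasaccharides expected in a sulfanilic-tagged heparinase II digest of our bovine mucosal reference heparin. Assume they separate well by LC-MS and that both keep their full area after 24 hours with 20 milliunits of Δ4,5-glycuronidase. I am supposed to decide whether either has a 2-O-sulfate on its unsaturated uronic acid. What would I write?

It is tempting to write that both do, since that sulfate blocks glycuronidase. But in this very system, most tetrasaccharides of their class with a free 2-OH come through that treatment too. Unchanged areas would leave my question unanswered, even if another peak in the vial vanished completely. A missing 6-O-sulfate next door might account for some of this behavior, though that hasn't been proved.

I need to see the sulfate come off. I'll add 200 µL of 5 mM sodium phosphate, pH 7.0, to 100 µL of digest, followed by 20 milliunits of Δ4,5 2-O-sulfatase. A matching tube will get no enzyme. After 24 hours at room temperature, I'll extract ion traces for the isomers and for species 80 Da below them. The product may land on a peak that is already there, so I must integrate those peaks too. Conversion of the digest's own ΔIs-IIsglu will tell me the sulfatase is working.

I'll report an isomer as 2-O-sulfated if it converts, and as probably having a free 2-OH if both active enzymes leave it alone.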